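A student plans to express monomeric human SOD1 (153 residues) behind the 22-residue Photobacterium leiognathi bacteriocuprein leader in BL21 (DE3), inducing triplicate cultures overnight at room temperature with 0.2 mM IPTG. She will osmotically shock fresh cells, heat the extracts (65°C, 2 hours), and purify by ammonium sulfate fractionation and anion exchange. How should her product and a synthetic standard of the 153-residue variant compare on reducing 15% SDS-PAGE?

The main question is whether the leader stays attached. Its 22 residues would add roughly 2 kDa, which a 15% gel can resolve. However, bacteriocuprein is a periplasmic protein with an ordinary cleavable signal peptide, which E. coli signal peptidase should remove during export. Mild induction at room temperature favours complete processing. Osmotic shock of fresh cells then selects for the processed form, because precursor mostly remains in the cytoplasm, membrane or aggregates. A substantial upper band would require both poor processing and considerable leakage of soluble precursor, an unlikely combination.

Heating does more than precipitate host proteins. Two hours at 65°C can unfold poorly metallated monomeric SOD1 and cause some deamidation or oxidation. Aggregation would mainly cost yield, while those small chemical changes should barely affect the main band. Ammonium sulfate can distort lanes, but it is removed before anion exchange. Boiling in SDS and reductant erases differences in folding, metal content and disulfide state between the two preparations.

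Her product should therefore co-migrate with the synthetic standard as one main band of about 16 kDa. Both may run somewhat high against the markers, as SOD1 commonly does. Confirming the exact cleavage site would require an intact mass.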